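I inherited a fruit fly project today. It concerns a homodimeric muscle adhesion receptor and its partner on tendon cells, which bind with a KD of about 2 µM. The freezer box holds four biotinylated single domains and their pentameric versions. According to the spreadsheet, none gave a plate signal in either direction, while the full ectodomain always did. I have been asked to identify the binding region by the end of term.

My first thought is that the site needs two domains, but all I know is that one assay missed binding. Cutting up the receptor may break its dimer, and pentamerising the pieces need not repair it. Such a piece can still show normal affinity by surface plasmon resonance. Perhaps fragments pair on the chip, or perhaps avoiding washes matters. Neither is proven, and the evidence is thin, so I must measure my own negatives before designing anything.

I will capture 150 response units of tag-only reference on streptavidin, with molar equivalents of every domain and the full ectodomain. Then I will gel-filter monomeric partner and immediately inject 0.2 to 20 µM at 20 µl/min, in duplicate. Fitting subtracted plateaus against concentration C with R = Rmax × C / (KD + C) gives each affinity.

A domain that reproducibly saturates with near-intact KD holds the main site, though dimerisation could still matter. If everything stays flat even at higher density, I will check folding and oligomeric state before trying pairs and forced dimers.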